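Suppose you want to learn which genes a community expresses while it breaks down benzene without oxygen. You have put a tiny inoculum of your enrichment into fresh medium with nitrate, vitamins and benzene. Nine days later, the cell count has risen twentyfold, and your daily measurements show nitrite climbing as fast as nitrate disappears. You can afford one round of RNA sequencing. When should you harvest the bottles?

Early nitrite in a heavily diluted enrichment can come almost entirely from organisms that are not using benzene. They appear to live on additives such as vitamins, though that is inferred from timing. Harvest today, and you will probably sequence their activity. Instead, plot nitrite against nitrate consumed for each bottle, and watch for the slope to drop below one. Benzene degradation tends to accompany that slowdown. Run benzene-free bottles to check the background, and harvest each culture only when gas chromatography shows its benzene falling relative to uninoculated controls.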